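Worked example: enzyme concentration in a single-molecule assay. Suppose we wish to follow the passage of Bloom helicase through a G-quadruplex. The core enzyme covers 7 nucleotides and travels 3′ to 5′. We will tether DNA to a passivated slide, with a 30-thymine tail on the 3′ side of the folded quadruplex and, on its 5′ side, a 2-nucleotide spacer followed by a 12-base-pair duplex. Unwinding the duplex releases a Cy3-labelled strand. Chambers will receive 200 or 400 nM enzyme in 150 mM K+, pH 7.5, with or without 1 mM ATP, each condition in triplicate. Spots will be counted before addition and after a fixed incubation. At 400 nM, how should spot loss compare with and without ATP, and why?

A spot disappears when its Cy3 strand leaves or its dye bleaches. The 30-thymine tail can hold up to about four enzymes, and movement from 3′ to 5′ takes them through the quadruplex and then into the duplex. Translocation requires ATP hydrolysis, assuming the usual Mg2+ is present in both buffers.

The subtraction assumes that background loss is the same in both chambers. Bleaching and spontaneous dissociation of the short duplex should largely cancel, given matched illumination, temperature and time, and 1 mM ATP barely changes the ionic strength of 150 mM K+. Loss caused by enzyme binding need not cancel so exactly, because nucleotide alters how the enzyme grips DNA. At 400 nM, binding alone may destabilise some quadruplexes or fray the duplex. To erase the difference, however, it would have to remove the reporter about as fast as the active motor does. Opening the quadruplex does not itself release the dye, and separating all 12 base pairs by binding alone should be much slower than driven unwinding.

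A further concern is that enzyme might load on the quadruplex or spacer and unwind the duplex without passing through the fold. That loss would also require ATP, so the control would not remove it. However, a 2-nucleotide spacer is far shorter than the 7-nucleotide footprint, and the motor would have to open part of the quadruplex to gain enough single strand. With a long, accessible tail available, bypass should be minor even at 400 nM. A tailless construct would measure it.

Spot loss at 400 nM should therefore be clearly greater with ATP, because enzyme loads on the tail, unfolds and traverses the quadruplex, and displaces the Cy3 strand. Without ATP, loss should stay near background. The excess reports cumulative successful passages, possibly after many attempts, rather than the efficiency of a single encounter.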